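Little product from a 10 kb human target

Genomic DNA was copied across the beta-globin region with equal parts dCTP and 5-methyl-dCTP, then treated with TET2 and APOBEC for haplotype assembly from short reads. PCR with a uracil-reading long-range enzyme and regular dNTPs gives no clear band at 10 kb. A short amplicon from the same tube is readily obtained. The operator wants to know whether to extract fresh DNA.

Blaming broken DNA could mean discarding usable templates. Long, enzymatically deaminated molecules may fail with regular dNTPs yet amplify efficiently when the PCR itself contains 5-methyl-dCTP.

Before extracting again, repeat the reaction with 100 µM each of dCTP and 5-methyl-dCTP, leaving the remaining nucleotides at 200 µM each. Check that the enzyme accepts this substrate. The mutation patterns will be unchanged.

This remedy rests on sparse evidence, so run the old mix beside it and compare the 10 kb bands. If both are faint, try other methylated fractions before altering extension temperature.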